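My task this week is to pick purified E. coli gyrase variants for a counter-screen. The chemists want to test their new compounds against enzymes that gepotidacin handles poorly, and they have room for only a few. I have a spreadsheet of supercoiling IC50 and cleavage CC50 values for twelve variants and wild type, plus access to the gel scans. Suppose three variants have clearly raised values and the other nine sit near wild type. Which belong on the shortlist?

If I sent over just those three, I could omit exactly the sort of enzyme the chemists want. E. coli gyrase can resist gepotidacin with neither midpoint raised, while its maximal drug-induced cleavage drops to a small fraction of wild type. CC50 only locates the halfway point of an enzyme's own response, however feeble, and IC50 concerns catalysis.

The three with clearly raised IC50 values can be flagged now. For the other nine I need the scans. I'll check that enzyme concentrations were equal and that the titrations saturated, and repeat any that fail. Then I'll calculate nicked plasmid as a percentage of input, since this drug breaks single strands. Subtracting each enzyme's no-drug lane from its top level gives a net plateau to set against wild type.

A weak preparation might account for part of a low value. As an extra control, I could match drug-free catalytic activity and compare net cleavage at saturation again. A persisting gap would argue against that being the whole explanation.

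I'll add variants with collapsed plateaus to the shortlist, and dismiss as sensitive only those with potency and plateau largely intact.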